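A protein chemist would naturally assume that an antibody gripping one end of a molecule cannot bias measurements at the other. Yet antibody-purified protein can show fuller sugar attachment even at distant sites, possibly because missing sugars accompany misfolding that weakens capture. Selecting for one property brings along others that you never meant to select.

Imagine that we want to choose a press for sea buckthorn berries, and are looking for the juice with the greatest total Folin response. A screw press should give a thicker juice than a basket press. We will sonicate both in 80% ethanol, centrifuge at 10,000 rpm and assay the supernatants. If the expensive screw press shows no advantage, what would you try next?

Before adjusting the machinery, notice that we would be judging each product from a selected fraction. If the selection also sorts the thing we care about, different starting materials can end up looking alike. The centrifuge is our antibody. We ask it to select for clarity, and it probably selects against particle-bound reductants as well. Clearing this kind of extract first can cost a fifth to a third of its response, even after sonication. Whether the thicker juice loses more needs testing, but if so, we might reject the better press.

The protein chemist can switch to another purification method. For us, switching to a membrane brings a similar loss, so the useful change is to clarify later. Resuspend extracts from both presses, run the full reaction on cloudy aliquots, and pass them through 0.22 μm nylon just before reading at 760 nm, with standards and blanks treated likewise. Run spun portions alongside to see what each juice was losing, and choose the press using the values from filtration after the reaction.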